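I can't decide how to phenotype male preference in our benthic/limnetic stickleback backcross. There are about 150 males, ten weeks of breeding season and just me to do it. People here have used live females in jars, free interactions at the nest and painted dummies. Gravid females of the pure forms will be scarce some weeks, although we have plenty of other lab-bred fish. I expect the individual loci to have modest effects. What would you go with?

I'd use painted dummies, provided a short pilot shows that pure benthic and limnetic males respond differently to them. With 150 males and modest effects, you need repeated measurements against a constant stimulus. Live females add variation through their own behaviour, and your supply would make that vary by week.

Spend the first week testing about ten nesting males of each pure form, twice each. Cast two or three dummies per form, with realistic size, colour and a gravid belly, and mount them head up. Present one of each form together for five minutes, equally far from the nest and about 20 to 30 cm apart. Film it and score zigzags, leads and bites separately, since approaching can mean aggression. Use the share of courtship directed at the limnetic dummy as your main trait.

Then aim for three or four trials per backcross male on separate days, swapping sides and rotating dummies. That is up to 600 trials, or 15 per working day over eight weeks, leaving a week spare. Run males in batches as they nest, and record length, colour and date. Your other lab-bred females are useful for inducing nesting. Show each male one in a jar for ten minutes daily, ideally an F1 so you aren't priming him with either pure form.

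If the dummies fail to separate the pure males, switch to paired females in jars, reusing each pair across several males and including pair identity in the model. Jars are also better if you think female behaviour is the important cue. Free interactions best capture real mating decisions, but use too many females for the whole cross, so save them for validating about ten males from each extreme.

Even with good phenotypes, 150 males will mainly reveal loci explaining around a tenth of the variance or more, so keep all the males and drop the fourth trial if time runs short.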